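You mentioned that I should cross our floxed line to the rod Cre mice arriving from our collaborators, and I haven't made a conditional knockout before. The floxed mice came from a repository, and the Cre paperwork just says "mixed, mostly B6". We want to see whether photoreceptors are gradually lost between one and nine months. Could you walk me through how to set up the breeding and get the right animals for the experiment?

Plan on two generations, ending with Cre-positive flox/flox mice and their Cre-negative littermates. First, though, test both lines for rd1 (Pde6b) and rd8 (Crb1), since either can mimic your phenotype. Mixed stocks can carry rd1, and many repository lines are C57BL/6N, which carries rd8. Type Rpe65 Leu450Met too, as it alters light damage susceptibility, and ask exactly which Cre line you're getting.

Cross Cre carriers to flox/flox mice in two or three pairs at seven to eight weeks old. Keep the Cre-positive flox/+ pups and cross them to flox/flox. Assuming the loci are unlinked, a quarter will be knockouts and a quarter Cre-negative flox/flox controls. If the knockouts breed well, crossing them to flox/flox then gives half of each. Keep Cre in one parent only, so its dose stays constant. If rd1 or rd8 turns up, select against it at each generation, outcrossing to C57BL/6J if a line is homozygous.

Also breed Cre-positive mice without the floxed allele, on as similar a background as possible, because some rod Cre lines cause degeneration themselves. Cre-positive flox/+ littermates are a useful fallback, though losing one copy could have its own effect.

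Genotype ear punches for Cre and the floxed, wild-type and deleted alleles. A deleted band in ear DNA warns of germline or ectopic recombination, so don't breed from those mice. Confirm deletion in retina at four to eight weeks, ideally by staining, since other retinal cells retain the gene and some drivers act slowly or patchily.

I'd start with 10 to 12 mice per group, both sexes, housed together under the same lighting. Follow outer nuclear layer thickness by OCT at one, three, six and nine months, blind to genotype, with ERG alongside and histology at the end. Without OCT, you'll need about six per group at each age. Expect your first experimental pups in about four months, and the final data nine months later.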